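When does a lower count mean that nothing has been lost? Consider Candida yeast that lack the enzyme for cutting daughter cells free. In rich broth they remain in clusters, and a cell counter registers each cluster once. It reports fewer, brighter cells, although every cell has passed through the beam.

DNA assembly offers another example. A cloned circle may contain two copies of the carrier sequence, which software working from short reads merges into one. The reads are still there, so that sequence should appear at roughly double depth. In both cases, unresolved units reduce the number of objects and raise the content of each.

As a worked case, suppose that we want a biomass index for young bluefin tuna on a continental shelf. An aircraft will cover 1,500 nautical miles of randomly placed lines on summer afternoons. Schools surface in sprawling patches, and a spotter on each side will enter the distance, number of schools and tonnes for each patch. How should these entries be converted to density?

The patch is our counted object, schools are its cells, and tonnage is its brightness. A patch crossed by the aircraft may be entered in parts by the two spotters, while its twin near the horizon is entered once. Sightings would thin out and swell with distance even if distance hid nothing. A detection function would make up the apparent shortfall and overstate biomass.

Yeast can be grown so that they separate, and DNA can be reread in longer pieces, but here the simplest remedy lies in the analysis. Before fitting any curve, plot total schools and total tonnes in bands one nautical mile wide. If both are flat to, say, 5 miles, use a strip transect with D = ΣB/(2wL), which is the tonnage inside the strip divided by 15,000 square nautical miles. Bootstrap transects for an interval, and confirm that narrower strips give similar densities. If there is no flat range, fit a detection function, preferably to individual schools with their biomass as a covariate.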